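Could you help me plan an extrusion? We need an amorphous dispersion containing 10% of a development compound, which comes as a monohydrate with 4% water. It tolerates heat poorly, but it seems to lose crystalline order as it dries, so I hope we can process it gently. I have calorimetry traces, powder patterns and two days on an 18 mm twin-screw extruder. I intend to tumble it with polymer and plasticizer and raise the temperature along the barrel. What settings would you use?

Change the feeding before you choose temperatures. Melt the polymer and plasticizer first, cool that melt, and add the hydrate separately just before strong kneading. The disorder left by water loss can be brief. In a tumbled blend, your compound may dry and recrystallize while the polymer is still too stiff to take it up.

1. Find dehydration and recrystallization on the calorimetry trace of the batch you will extrude. An exotherm after water loss suggests a disordered intermediate. If the hydrate converts directly to anhydrous crystals, expect no benefit.

2. Put only polymer and plasticizer into the main throat, and melt them through two kneading blocks.

3. Set the drug port, later zones and die within the dehydration range but below recrystallization. Probe the arriving melt, which can be 5–10 °C hotter than the setting. Use rheology and torque to choose a plasticizer level that gives roughly 1,000–10,000 Pa·s there.

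4. Keep the compound fully hydrated, since anhydrous crystals act as seeds. Set a second feeder to dry throughput × drug fraction / (1 − hydrate water fraction). At 6 g/min, you need 6 × 0.10 / 0.96 = 0.625 g/min of hydrate and 5.4 g/min of carrier.

5. Fit a 90° kneading block immediately after the port, followed by long-pitch conveying elements. Start at 200 rpm, allowing about a minute from port to die.

6. Repeat with anhydrous compound under identical conditions. Examine both products by polarized light microscopy, which catches crystals that diffraction and calorimetry miss. If any remain, mix earlier and harder or reduce the loading before adding heat.

Support for this approach comes from one drug in one matrix, so you need that control to learn whether your compound benefits. Check residual water, dissolution and storage stability separately.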